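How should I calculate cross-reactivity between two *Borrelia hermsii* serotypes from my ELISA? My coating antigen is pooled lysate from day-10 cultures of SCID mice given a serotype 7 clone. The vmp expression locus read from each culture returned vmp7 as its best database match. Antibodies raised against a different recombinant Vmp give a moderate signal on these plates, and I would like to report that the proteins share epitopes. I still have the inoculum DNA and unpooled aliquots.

First establish what is on your plates, because the other Vmp may itself be there. Gene conversion switches serotypes whether or not the host makes antibodies, and you should expect most day-10 SCID cultures to be detectable mixtures. A database search can still return the founder as the best match.

1. Amplify the expression locus from each unpooled aliquot and from the inoculum, confirming the inoculum's type as you go.

2. Run undigested and digested products side by side. Once you have excluded partial digestion, suspect a mixture if extra bands accompany the founder pattern or the fragment sizes total more than the amplicon.

3. Open the raw traces and look for overlapping peaks. Resolve doubtful reads by deep sequencing or by cloning the amplicon. With n clones, your chance of catching a variant at fraction f is 1 − (1 − f)^n, so a 95 percent chance of catching a 5 percent variant takes about 60.

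4. Decide what purity your claim requires, pool only cultures that meet it, and confirm the protein by immunoblot.

5. Be ready to replace the batch, since few cultures may pass. The main change is to harvest earlier, with minimal outgrowth. Day 3 is a sensible first try, but the evidence that switching is undetectable then comes from immunocompetent mice. Type serial SCID samples before committing. You can also reclone by limiting dilution and retype. Expansion in culture alone still needs typing, because cells switch there too.

6. Repeat the ELISA. For a claim as strict as shared epitopes, I would titrate the antibodies against both recombinant Vmps and compare those curves.

The evidence on timing is limited, and it does not tell us how much these mixtures affect serology. Your cross-reaction may be real, and specific binding to recombinant Vmp7 would support it.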